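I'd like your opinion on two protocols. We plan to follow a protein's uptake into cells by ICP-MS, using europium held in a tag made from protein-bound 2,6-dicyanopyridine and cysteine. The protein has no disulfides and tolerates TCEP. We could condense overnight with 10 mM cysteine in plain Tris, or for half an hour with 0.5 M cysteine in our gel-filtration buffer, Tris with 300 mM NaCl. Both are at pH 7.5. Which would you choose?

One might fear that so much thiol would break structural disulfides, but you have none to lose.

Your options look like a simple trade of concentration against time, yet they also differ in ionic strength. Where a reactant carries charge, the surrounding ions can change the rate itself, so a longer wait needn't compensate.

Free cysteine is such a reactant. Expect your overnight route to convert neither nitrile, and only about one even if you add salt. The protein would carry little europium, and a weak cellular signal could be mistaken for poor uptake. Charge screening is a possible reason, though unproven, and the salt evidence is too narrow to give the effect's size for your protein.

Take the second route, because rapid double condensation requires both the salt and the concentrated cysteine, however easy other cyanopyridine ligations are. Make the final mixture 50 µM protein, 0.5 M cysteine, 300 mM NaCl, 50 mM Tris-HCl and 10 mM TCEP, and readjust to pH 7.5. After 30 minutes at 25 °C, look for a mass 335 Da above the unmodified protein before testing europium retention in your medium.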